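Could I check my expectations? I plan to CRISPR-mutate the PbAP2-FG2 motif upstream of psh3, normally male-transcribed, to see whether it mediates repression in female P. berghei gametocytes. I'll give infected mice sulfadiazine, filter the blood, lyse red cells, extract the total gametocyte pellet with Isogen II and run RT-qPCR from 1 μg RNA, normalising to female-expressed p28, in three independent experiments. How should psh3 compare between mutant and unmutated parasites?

Sulfadiazine depletes asexual parasites and filtration removes leukocytes, leaving RNA from both gametocyte sexes. The measured ratio is therefore male plus female psh3 transcript, divided by female p28 transcript. If the motif mediates repression, mutating it adds female transcription to an existing male baseline.

One concern is that a higher male-to-female ratio would raise psh3 relative to p28 without any derepression. Mimicking a threefold increase, however, would require about three times as many males per female, consistently across experiments. A small edit in one promoter leaves PbAP2-FG2 and its other targets intact and gives little reason for such a shift. Ordinary variation between identically treated infections should mainly add scatter, which matters only if the effect is small. Sex counts on Giemsa smears would cover that case.

The male baseline could also obscure the female contribution, but females usually outnumber males in P. berghei. As a rough illustration, with two females per male, derepression to half the male level per cell would double the total, and derepression to the full male level would triple it. Only weak derepression would be lost in the background.

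If the motif mediates repression, p28-normalised psh3 should be higher in the mutant than in unmutated parasites, plausibly by a few fold, while a dispensable motif should leave it about unchanged. The design is suitable for that comparison, although the bulk fold change will understate the change within females.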